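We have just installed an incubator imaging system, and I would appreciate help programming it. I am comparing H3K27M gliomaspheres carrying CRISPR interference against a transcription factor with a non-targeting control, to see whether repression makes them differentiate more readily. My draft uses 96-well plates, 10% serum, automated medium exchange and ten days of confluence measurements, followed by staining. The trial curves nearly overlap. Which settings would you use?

Schedule at least four to five weeks and count floating spheres. Ten-day confluence mostly records shared flattening and death, whereas controls alone may regrow spheres afterward. Use T25 flasks with one million serum-naive cells, since tiny wells can miss the rare resistant ones. Feed by hand, putting floating cells back, and image above the attached layer too. Stain spheres and attached cells separately, as attached controls may turn the factor off themselves. Experience comes mainly from knockouts in few lines, so verify that repression lasts and that your controls form new spheres.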